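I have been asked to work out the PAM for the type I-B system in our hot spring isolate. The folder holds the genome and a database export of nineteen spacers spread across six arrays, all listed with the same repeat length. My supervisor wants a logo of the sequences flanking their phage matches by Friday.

With only about three spacers per array, the software had little to define each repeat by. It could have left a piece on every spacer, and all six arrays could share that mistake. My mismatch filter would then discard genuine targets, while the PAM could sit inside my alignments, where no flank would show it.

So the search waits. I will orient the nineteen, stack them by their 5′ ends and then their 3′ ends, and look for runs of nearly constant columns. Any such terminal run goes back into the repeat, and I will search with what remains.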